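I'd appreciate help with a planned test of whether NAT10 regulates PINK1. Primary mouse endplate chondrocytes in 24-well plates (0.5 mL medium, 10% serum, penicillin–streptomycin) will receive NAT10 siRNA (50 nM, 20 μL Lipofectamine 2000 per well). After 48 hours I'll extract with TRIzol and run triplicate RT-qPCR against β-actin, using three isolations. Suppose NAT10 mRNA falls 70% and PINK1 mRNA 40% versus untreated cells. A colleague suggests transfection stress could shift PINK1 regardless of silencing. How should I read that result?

You couldn't conclude that NAT10 regulates PINK1, because transfection stress could readily explain that result.

A 24-well transfection normally uses roughly 1 μL of Lipofectamine 2000, so 20 μL is about twenty times the usual dose and will probably injure or kill many of your primary chondrocytes. That much cationic lipid damages membranes and mitochondria, and PINK1, a mitochondrial quality-control gene, could easily shift 40% in the survivors. β-actin may move too. Your untreated cells share none of this exposure, so silencing and toxicity are inseparable, and three isolations would simply repeat the bias. Even the 70% fall in NAT10 could be partly nonspecific.

Titrate the lipid over about 0.5–1.5 μL per well, checking viability and omitting antibiotics during transfection. Make your main comparator a non-targeting siRNA at matched RNA and lipid doses, and include lipid-only wells and a second reference gene. If two independent NAT10 siRNAs lower PINK1 against that comparator in healthy cells, you would have good evidence that NAT10 helps maintain PINK1 mRNA.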